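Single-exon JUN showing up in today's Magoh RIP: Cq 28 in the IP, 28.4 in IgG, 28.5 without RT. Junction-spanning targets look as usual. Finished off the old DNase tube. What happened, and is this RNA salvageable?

That JUN signal is almost certainly genomic DNA, most likely because the last of the old DNase had lost activity. The no-RT is within half a cycle of the IP, so reverse transcription adds little, and IgG gives essentially the same value. JUN primers amplify DNA and cDNA equally well, whereas your junction-spanning assays don't see the DNA, which is why they look normal. There is no evidence here that Magoh binds JUN.

The RNA is probably fine, and you can salvage whatever you haven't reverse transcribed. Treat the IP, IgG and input alike with fresh DNase and fresh buffer, for example 1 to 2 units of TURBO DNase in 50 µl for 30 minutes at 37°C. Clean up on a low-elution-volume column, or by acid phenol extraction and precipitation with glycogen, since RIP samples contain little RNA. Avoid heating in DNase buffer without EDTA, because the divalent cations fragment RNA.

Repeat the RT with a matched no-RT for every sample, and include a water control. You want the no-RT undetectable or at least five cycles later than the corresponding RT reaction. JUN may fall to the detection limit in both IP and IgG, which is fine for a negative control as long as the input still amplifies. Rerun one spliced target too, to check recovery after cleanup.

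If the water also comes up near 28, the problem is contaminated reagents or amplicon carryover, so replace the water, primer dilutions and master mix. Check that well on today's plate, if you ran one, before spending any RNA. If the water is clean but the no-RT signal survives fresh DNase, try an intergenic primer pair: a signal means genomic DNA remains and needs another digestion.

If all the RNA went into cDNA, don't add DNase, as it would destroy that too. Keep the junction-spanning results, exclude JUN from this run, and repeat that control with the next RIP.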